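Food analysts might reasonably assume that an egg assay detects a fixed share of the allergen in baked goods. Yet the share can fall sharply at trace levels, and nobody knows why. A correction taken from a concentrated reference can then clear a product that ought to fail.

Surface testing has a similar trap. Swabs recover nearly as many bacteria from steel as gel pressed against it, but far fewer from copper, probably because rubbing kills damaged cells. In both fields, a shortfall in detection gets mistaken for a fact about the sample.

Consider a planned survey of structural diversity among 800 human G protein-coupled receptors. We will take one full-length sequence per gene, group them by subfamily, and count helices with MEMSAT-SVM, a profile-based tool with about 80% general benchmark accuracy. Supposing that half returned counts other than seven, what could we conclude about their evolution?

It is tempting to subtract 20% for error and call the remaining 30% novel. But that allowance comes from other material, and any additional failure would be credited to the specimens. The benchmark stands where the concentrated reference and the steel stood. It excludes near duplicates, whereas a family can present the same difficulty hundreds of times, inflating apparent diversity.

The result alone would establish nothing about evolution. Despite its score and its profiles, this tool can give just such a split among receptors overwhelmingly annotated with seven helices. The reason is unsettled, and predictor performance differs among laboratories, so measure it locally.

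Use curated annotation to estimate how many entries should have seven. Remove signal peptides, score several algorithms on well-characterized members of each large subfamily, and build a consensus constrained by experimental topology. Then examine the surviving exceptions individually before proposing any new architecture.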